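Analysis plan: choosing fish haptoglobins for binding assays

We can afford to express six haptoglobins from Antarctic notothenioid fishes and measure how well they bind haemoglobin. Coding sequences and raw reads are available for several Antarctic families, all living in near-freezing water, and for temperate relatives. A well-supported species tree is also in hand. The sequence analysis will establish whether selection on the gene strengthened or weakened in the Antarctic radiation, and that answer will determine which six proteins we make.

Proteins will be chosen from family-level results. A single estimate for the radiation can be highly significant yet point the wrong way for some families, because one lineage can dominate the fit. Living in the same water does not ensure the same selection.

**Preparation.** We will confirm premature stops, frameshifts and splice-site changes in the reads and map them, treating unshared lesions as evidence of separate losses. Alignable pseudogenes will be retained with damaged codons masked. Copies beyond alignment will be described by their lesions alone. Groups will be fixed in advance, even if all copies are intact. Where a family offers only a few short branches, we will use a deeper supported split.

**Tests.** RELAX models dN/dS on test branches as reference dN/dS raised to the power K. Values under 1 indicate relaxation, and values over 1 indicate intensification. We will first obtain a provisional K for the whole radiation. Each group, including its internal branches, will then be tested against one explicitly designated temperate reference. Other Antarctic branches will remain unlabelled and outside that reference. P-values will receive Holm correction.

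**Decision rule.** If the groups agree in direction, we will report the overall K and spread the six proteins across the tree. If they disagree, we will report them individually, refit the overall model without the suspected driver, and divide the proteins between relaxed and intensified groups. Nonsignificant groups will be classed as undetermined.

**Checks.** Results will be compared with the lesion map and branch-model dN/dS. Intensification alongside pseudogenes will prompt a search for alignment errors or mixed regimes. We will refit without pseudogenes to assess intact copies, and run related genes, including hemopexin, with identical partitions to assess specificity.

**Interpretation.** Relaxed genes can still encode working proteins, so conclusions about binding will await the assays.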